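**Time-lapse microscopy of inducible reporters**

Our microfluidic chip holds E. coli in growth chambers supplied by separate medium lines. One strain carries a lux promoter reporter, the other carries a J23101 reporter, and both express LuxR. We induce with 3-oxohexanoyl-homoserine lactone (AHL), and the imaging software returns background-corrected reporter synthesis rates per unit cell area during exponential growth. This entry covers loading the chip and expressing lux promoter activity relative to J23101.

1. Feed the reference from its own solvent-only line. Sharing the inducing medium seems fairer, but LuxR with AHL can repress J23101 and exaggerate relative activity severalfold at high doses.
2. Divide all test synthesis rates by that reference's mean rate, so the scale stays fixed across doses.
3. Load additional reference cells on an AHL line purely as a diagnostic. The effect is not widely characterized, so measure your own fractional loss as 1 − (dosed rate/undosed rate).
4. Do this even when cells divide normally, because repression can leave growth unchanged.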